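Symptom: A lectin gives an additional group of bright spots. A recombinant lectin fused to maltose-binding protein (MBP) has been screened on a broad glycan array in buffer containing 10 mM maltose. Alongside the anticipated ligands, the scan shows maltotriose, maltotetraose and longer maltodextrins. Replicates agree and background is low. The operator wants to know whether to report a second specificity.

Likely cause: The tag is still binding. Maltose at about 10,000 times its Kd saturates MBP in solution but can lose to tighter ligands on the slide, probably helped by spot density and antibody clustering.

Remedy: Repeat with maltotriose, which binds MBP about six times more tightly. Preincubate the fusion for 15 minutes in binding buffer containing **10 mM maltotriose**, and keep it present through binding and any separate antibody step. Add **1 mM to all three washes**, two with 0.01% Tween-20 and one without, then spin dry.

Verification: Process equimolar MBP identically, with and without competitor. Its maltodextrin spots should be visible only without competitor. Make sure the antibody detects ligand-bound MBP. If signals remain, use less protein or more maltotriose in the washes, whose concentration is not firmly established. Report only glycans positive across replicates and absent from the blocked tag control.

Caution: Maltotriose can also suppress true α-glucan recognition. To settle whether the lectin has that activity, retest it with the tag replaced or removed.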